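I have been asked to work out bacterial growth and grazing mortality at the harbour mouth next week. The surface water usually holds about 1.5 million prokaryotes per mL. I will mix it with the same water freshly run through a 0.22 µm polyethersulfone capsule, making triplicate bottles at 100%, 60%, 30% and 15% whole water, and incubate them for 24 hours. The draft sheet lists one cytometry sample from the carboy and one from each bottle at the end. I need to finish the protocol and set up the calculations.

The usual approach is to multiply the carboy count by the whole-water fraction, which assumes that my diluent is empty. It will actually hold about a tenth of the original prokaryotes, because small and slender cells get through the membrane.

My starting abundance is therefore N₀ = N × [D + (1 − D) × f], where N is the carboy count, D is the whole-water fraction and f is the fraction passing. For polyethersulfone I will plan on f = 0.12, allowing 0.09-0.15. That range has thin support, so I will check it here.

My diluted bottles should start near 65%, 38% and 25% of the carboy count. The weakest will hold about 380,000 cells per mL instead of 225,000. Ignoring that would add roughly 0.5 per day to its growth rate and nothing to the undiluted bottles, exaggerating both growth and grazing.

This is what I will do:

1. I will set the cytometer threshold to capture dim cells, since those that pass are tiny and mostly low in nucleic acid.
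2. I will count filtrate from my actual capsule, at the volume I really filter, and divide by the carboy count to get f. Each water batch needs its own value. These are real cells, so I must not subtract them as a blank.
3. I will count every bottle at time zero and compare it with the formula. This is the most important change to the sheet.
4. I will incubate filtrate alone to see how much its cells grow.
5. I will calculate ln(Nₜ/N₀)/t from measured counts and regress it on D, which still represents grazer abundance. The intercept gives growth, and the negative of the slope gives grazing.

I should also report that dilution changes the community, since filtrate is enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea. If I need cleaner diluent, I can try 0.1 µm filtration and recount.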